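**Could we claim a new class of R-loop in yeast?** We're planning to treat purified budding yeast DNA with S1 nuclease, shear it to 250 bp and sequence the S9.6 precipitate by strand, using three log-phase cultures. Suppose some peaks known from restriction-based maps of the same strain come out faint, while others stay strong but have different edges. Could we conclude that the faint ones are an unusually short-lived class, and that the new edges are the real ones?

**Best answer:** Both claims assume that your preparation removes only the material surrounding the target. Where a treatment can also harm the target, loss in the tube resembles scarcity in the cell, and the limits of the remnant resemble the limits of the original.

S1 could produce both of your patterns unaided. It weakens enrichment at known peaks in Arabidopsis DNA, and it misreports the boundary of a synthetic substrate. Cleavage within the hybrid is a reasonable guess at why. I can't promise that yeast DNA behaves alike, but you would risk naming a biological class after a digestion artefact, and nothing here measures lifetime.

Make the map with mung bean nuclease, which is better at removing the displaced strand and opening the junction without sacrificing the hybrid. Begin at 5 U in 100 µl overnight at 37 °C, and titrate, since that dose comes from plant DNA. Run restriction and RNase H controls on the same preparation. If S1 is responsible, the faint peaks should return on their expected strands in the mung bean library.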